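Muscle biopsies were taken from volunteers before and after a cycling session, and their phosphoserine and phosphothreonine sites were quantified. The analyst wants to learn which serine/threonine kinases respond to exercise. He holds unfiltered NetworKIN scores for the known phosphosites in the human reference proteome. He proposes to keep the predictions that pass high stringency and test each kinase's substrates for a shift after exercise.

Use high stringency as proposed, and run the enrichment analysis.

Question 1. When would that choice make kinases harder to distinguish?

Answer. It backfires when different models rank the same sites highest, because filtering then preserves what they share and discards what sets them apart. The tyrosine kinase sets from GPS 5.0 become more alike on tightening, even between distant families, and call for a lenient starting point.

Question 2. Which fact settles the matter for these biopsies?

Answer. The scores come from NetworKIN. Its human substrate sets separate as stringency rises, especially for serine/threonine kinases, and their overlap mainly involves close paralogs. Strict NetworKIN filtering does sacrifice many phosphotyrosines, but the analyst is not studying those.

Question 3. What remains to be done?

Answer. He should match the retained predictions to his measured sites, check that each tested kinase has enough substrates, and adjust for multiple comparisons. Paralogs whose intersection is still about half their union or more should share one entry in the report. Leading candidates then need independent confirmation.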